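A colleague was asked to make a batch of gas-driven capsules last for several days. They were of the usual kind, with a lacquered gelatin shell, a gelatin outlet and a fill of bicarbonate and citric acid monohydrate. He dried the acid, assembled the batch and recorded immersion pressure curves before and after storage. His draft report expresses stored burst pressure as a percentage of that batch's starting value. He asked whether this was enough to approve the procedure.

The percentage cannot settle this, because its denominator already includes the cost of drying. A batch can retain all its starting pressure and still be too weak. Report kilopascals against the requirement, alongside fresh capsules made with undried acid.

Expect dried acid to give up more than half the burst pressure. Its water would have helped drive the reaction inside a nearly watertight shell. Meanwhile, immersed gelatin seems to deteriorate steadily, so any delay lets the outlet yield sooner on the pressure scale. Granules, polymer-coated powders and fumaric acid also make gas too slowly.

For about three days of storage, revise the procedure as follows.

1. Combine bicarbonate and undried monohydrate at 1.2:1 by mass, using about 420 mg per size 000 shell.
2. Hold the air at 15–19% relative humidity throughout blending, filling and seam sealing with UV-curing glue.
3. Enclose that same air when pouching in foil, and heat-seal.
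4. Keep the pouches at room temperature and omit desiccant, to avoid brittle shells.

The trade-off is later firing. Where that is unacceptable, add vacuum-drying of the acid for three nights at 55 °C and protect the outlet. Substitute a more water-permeable polyurethane for the lacquer next to the fill. This helps only with an enteric overcoat on body and outlet, applied as three dips at 7% in ethanol and soluble above pH 5.5. Allow 30 minutes in simulated gastric fluid, then move to intestinal fluid. Shells may fail after roughly an hour in acid.

Approval should rest on curves from five or more capsules each before and after storage, annotated with assembly humidity, lag, slope and failure position. Caking with perforated walls suggests reaction in the pouch, while intact, sluggish capsules are probably short of water. The guidance rests on limited work with UV-crosslinked shells and 0.5 mm outlets, and capsules lacking the overcoat should be expected to weaken by about two weeks.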